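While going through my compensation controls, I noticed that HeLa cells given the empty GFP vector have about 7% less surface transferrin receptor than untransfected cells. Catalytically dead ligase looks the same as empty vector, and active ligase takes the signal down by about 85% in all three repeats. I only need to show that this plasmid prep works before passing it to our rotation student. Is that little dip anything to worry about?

No, that dip is nothing to worry about, and the prep works. A 7% shift is well within what transfection itself or a little staining or compensation variation can produce. Dead ligase matches empty vector, while active ligase removes about 85% of the signal in all three repeats, which is just what you needed to see.

Go ahead and pass it on. Give the student your DNA amount, harvest time and an example plot as a benchmark, and tell them to compare GFP-positive cells against the same gate in the dead ligase control.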